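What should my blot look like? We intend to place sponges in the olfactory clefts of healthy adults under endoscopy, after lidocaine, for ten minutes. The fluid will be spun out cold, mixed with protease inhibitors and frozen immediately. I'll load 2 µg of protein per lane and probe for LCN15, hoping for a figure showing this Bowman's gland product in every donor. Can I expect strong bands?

Top answer: Degradation is what people usually warn about, but your inhibitors and prompt freezing cover it.

The weak point is relying on accurate positioning to deliver a pure secretion. If the producing cells are tucked away among other secretory tissue, a collector can fill up with the wrong fluid, and a fixed protein load then contains little target.

Expect plenty of protein, but faint or missing LCN15 bands. The sponge probably takes up mostly respiratory mucus, although plasma leakage or retention of LCN15 in the sponge could contribute. You might wrongly decide that several donors don't make it.

Switch to head-down lavage. The fluid has less than a tenth of the protein concentration, but roughly ten times more LCN15 per microgram. Ask the donor to kneel and rest their forehead on the floor, run 1 mL of 37°C saline into one nostril, and collect it when they stand after one minute. Freeze it immediately in liquid nitrogen. Don't assume that an upright or larger rinse will do. The evidence is slim, but at 2 µg per lane you should see clear bands from most donors.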